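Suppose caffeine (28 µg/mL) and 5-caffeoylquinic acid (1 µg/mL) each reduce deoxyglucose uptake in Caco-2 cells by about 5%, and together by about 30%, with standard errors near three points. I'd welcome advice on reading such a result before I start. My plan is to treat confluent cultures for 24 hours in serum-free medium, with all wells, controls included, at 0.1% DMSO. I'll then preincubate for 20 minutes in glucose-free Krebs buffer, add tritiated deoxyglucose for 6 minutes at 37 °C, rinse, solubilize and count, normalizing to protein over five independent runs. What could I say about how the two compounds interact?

The first step is to work out what the pair would do without interacting. If each compound independently leaves 95% of uptake, together they should leave about 90%. A 30% reduction exceeds that expectation by about 20 percentage points. With errors near three points on each measurement, the excess has a standard error of roughly five to six points, so it stands three to four standard errors from zero.

The solvent deserves consideration, since DMSO can affect membranes and cell health. Here, however, every well contains 0.1%, including the combination, and Caco-2 cells generally tolerate that level well. Any baseline effect is shared with the controls. To create the result, the vehicle would have to remove an extra fifth of uptake only in the combination wells, which identical exposure gives it no reason to do. Cell loss is similarly unconvincing, because counts are normalized to protein and roughly 144 µM caffeine with 3 µM caffeoylquinic acid is a mild treatment.

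A more relevant limit is that only one dose of each is tested. Two compounds acting on the same steep response curve can exceed the sum of their separate effects. Going from 5% to 30% on doubling the effective dose would require a Hill slope of roughly three. That is steep, although the small single effects make the estimate loose. Including each compound alone at twice its concentration would address this cheaply.

The result would support saying that the two compounds act synergistically at these concentrations, in the sense of reducing deoxyglucose uptake substantially more than independent action predicts. Report the observed 30% against the expected 10%, with the interaction term from a two-factor analysis blocked by run. A claim of synergy across doses would need concentration curves, and the assay alone would not identify which transporter or phosphorylation step had changed.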